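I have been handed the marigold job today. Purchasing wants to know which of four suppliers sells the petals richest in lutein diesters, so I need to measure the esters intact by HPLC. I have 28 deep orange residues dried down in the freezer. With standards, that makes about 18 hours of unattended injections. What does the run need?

My first instinct, like most people's, is to chill the tray to protect the pigments. But these are very apolar molecules, and they have to stay dissolved all night. Their close relative zeaxanthin dipalmitate can read about half its true level after six hours at 10 °C, apparently because it crystallizes, even from solvent containing MTBE. An error that large could choose our supplier for us.

So I will hold the vials at 20 °C and let 0.1% butylated hydroxytoluene deal with oxidation. The residues stay dry until the last moment, then get one volume of MTBE, two of ethanol, and filtration.

I cannot assume lutein esters behave identically, so they need their own check. I will inject the darkest extract on loading and hourly for 18 hours, fit a line for each peak, and take 100 × slope / intercept as percent drift per hour. If the diesters sink while free lutein stays level, I will suspect solubility, dilute further, and repeat the check before comparing suppliers.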